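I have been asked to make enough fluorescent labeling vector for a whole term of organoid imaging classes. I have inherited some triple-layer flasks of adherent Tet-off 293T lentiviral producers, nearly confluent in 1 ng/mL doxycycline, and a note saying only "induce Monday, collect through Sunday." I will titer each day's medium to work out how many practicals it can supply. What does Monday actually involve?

I need these cells still attached on Sunday, and 293T cells lift easily. Is my habitual PBS rinse necessary? If 2 mL stays behind and I add 98 mL, doxycycline falls fiftyfold, and Tuesday's change cuts it again. That is enough to induce. Rinsing would probably just disturb the sheet, leaving me a smaller, less predictable stock. So I will pour off gently, add warm drug-free medium without rinsing, discard and replace it Tuesday, and collect daily from Wednesday. I cannot predict the gain, so I will track summed titer × volume.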